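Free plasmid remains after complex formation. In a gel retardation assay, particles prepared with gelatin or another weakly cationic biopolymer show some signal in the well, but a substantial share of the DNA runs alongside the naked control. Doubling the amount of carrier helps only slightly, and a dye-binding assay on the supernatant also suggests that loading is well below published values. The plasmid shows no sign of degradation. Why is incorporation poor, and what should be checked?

Most likely the carrier has too little positive charge at the pH used for mixing. Gelatin is only net positive below its isoelectric point, roughly pH 7 to 9 for type A and about 5 for type B. Near or above that point, adding more does little, which fits the weak response to doubling. Check the type, then measure the pH of the actual mixture, since plasmid in TE can raise it. Try type A at pH 4.5 to 5. Chitosan also needs acidic conditions, typically pH 5.5.

Salt is the next suspect, because it screens an already weak attraction. Replace PBS, saline or medium with 5 to 10 mM acetate. Incomplete dissolution can also leave less carrier than intended, especially after filtration, so swell gelatin in cold water, dissolve it at 40 to 50 °C and filter it warm.

The quickest test is to prepare complexes at pH 4, 5, 6 and 7.4, with and without 150 mM NaCl, using about 1 µg DNA each at a fixed carrier to DNA mass ratio of 30:1. Incubate for 30 minutes and compare free DNA, then titrate from 10:1 to 100:1 in the best condition. A strongly negative zeta potential supports a charge problem, though slightly negative particles can be fully loaded.

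Running buffer at around pH 8.3 can release weakly bound DNA, so the gel may exaggerate the loss. The supernatant assay can too, if small complexes fail to pellet and then dissociate in the assay buffer. Cross-check by dye exclusion in the formulation buffer, with matched DNA standards and a carrier-only blank.

If loading stays low, check whether the published method used cationized gelatin or trapped the DNA by desolvation and crosslinking, as simple mixing with native gelatin needs low salt and a suitable pH to match either. Switching to cationized gelatin, or adding protamine at 1 to 2 µg per µg DNA, is the practical fallback and also improves retention at physiological pH. Recheck size after adding protamine, which can displace gelatin.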